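A procedure meant to do one thing can also change a susceptible sample, and the new forms are easily taken for the original.

Aryl azides are supposed to sit idle until given copper and an alkyne. Yet at millimolar concentration an azidocoumarin can attach to an unusually reactive protein cysteine, so the mass spectrum contains species that the experiment itself made.

Crystallographers use a kinase to phosphorylate a peptide fused to the binding protein 14-3-3. The connecting linker can end up bound backwards in the peptide's place, probably because the kinase modifies it too. A blurry map then invites the wrong assignment.

In both, an unplanned form arises before anyone identifies the product.

**Exercise**

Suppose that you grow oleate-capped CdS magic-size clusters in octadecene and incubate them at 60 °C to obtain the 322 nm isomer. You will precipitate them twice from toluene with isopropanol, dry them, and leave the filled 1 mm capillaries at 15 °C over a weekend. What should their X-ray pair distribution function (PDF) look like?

**Solution**

The clusters, like the cysteine and linker, are exposed to steps assumed to leave them alone, although no shared mechanism is implied. Intact clusters give sharp correlations ending by 10–20 Å. However, purification can turn some oleate-capped clusters into ordinary quantum dots, extending that range and suggesting larger, more ordered particles. Alcohol and cool storage can also yield the 311 nm isomer, making the split feature near 8 Å single.

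Synthesise with phenylacetate instead, which resists dot formation for unknown reasons. Results differ among laboratories, so follow an aliquot's absorption through washing and drying, and try an aprotic antisolvent. The peak should stay at 322 nm with no new absorption at longer wavelengths. Drop the weekend wait, control the temperature from drying through scattering, and record the absorption again afterwards.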